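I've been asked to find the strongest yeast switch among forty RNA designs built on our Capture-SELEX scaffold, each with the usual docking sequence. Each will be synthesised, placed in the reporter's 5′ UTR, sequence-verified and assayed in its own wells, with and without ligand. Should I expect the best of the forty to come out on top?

Choosing a winner from diverse sequences makes me wary, since a shared recovery step can remove candidates before they are judged. Short-read assembly does that to transfer RNA genes lying in long repeats. Capture-SELEX does it to aptamers that bury their docking sequence, which is why a search for maximum regulation also needs late column pools screened.

But that loss requires selection by hybridisation. These forty never meet a capture oligonucleotide, and each gets its own measurement, so the best should emerge within assay error.

I'll proceed normally: normalise to the constitutive fluorophore, divide expression without ligand by expression with it, and retransform the leaders.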